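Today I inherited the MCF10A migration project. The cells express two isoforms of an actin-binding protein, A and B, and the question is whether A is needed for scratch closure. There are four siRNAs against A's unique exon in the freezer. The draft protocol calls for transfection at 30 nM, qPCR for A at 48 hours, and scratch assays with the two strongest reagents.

The draft treats B as fixed at 100%, which I cannot assume. Each siRNA may push B reproducibly up or down, probably less than it moves A. Too few genes have been examined for me to predict sizes, so ordering B primers for a pilot comes first.

I will keep all four siRNAs, separately, since two could agree misleadingly. I also need duplicate independent non-targeting transfections, a pool hitting both isoforms, and a B knockdown.

Every sample gets A, B and shared-region qPCR. From 2^(−ΔΔCt), I will tabulate T for A, S for B, and the skew T/S. I will count B shifts that repeat across three independent transfections and exceed control scatter. My shared signal should be about fT + (1 − f)S, where f is A's baseline fraction.

Movement in B will not disqualify a reagent, provided A falls outright and relative to B. Matching drops get labelled whole-gene knockdown.

Then I will set closure against all three columns. Slower closure whichever way B goes, unlike the B knockdown, would implicate A. Anything less leaves B or off-target effects open.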